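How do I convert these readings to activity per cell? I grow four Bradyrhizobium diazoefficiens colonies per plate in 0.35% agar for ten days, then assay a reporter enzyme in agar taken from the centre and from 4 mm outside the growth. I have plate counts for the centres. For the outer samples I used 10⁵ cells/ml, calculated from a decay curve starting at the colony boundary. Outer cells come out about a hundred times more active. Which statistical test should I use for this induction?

Readings like yours arise when enzyme from all the cells in a sample is divided by a cell number inferred from appearance. That denominator could explain your entire induction. For this species, clear agar 4 mm out can contain around 10⁷ CFU/ml, a hundred times your figure, and clear gaps between colonies around 10⁸. Hazy agar may conceal cells, and some cells seem to swim ahead without building up visible growth, so a steep decay curve is unreliable.

Get matched counts before testing anything. Split each new sample between the enzyme assay and plating. Disperse 100 µl of agar in 900 µl of sterile diluent by vortexing for 30 seconds, shaking for 10 minutes and vortexing again. Spot three 20 µl drops per dilution, from 10⁻² to 10⁻⁶ overall, or to 10⁻⁸ for centres. After about five days, divide mean colonies by 0.02 ml times the total dilution.

Blank the assay with agar from an uninoculated plate, then compare activity per measured CFU across independent plates. My round figures rest on one strain and cannot replace your own counts.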